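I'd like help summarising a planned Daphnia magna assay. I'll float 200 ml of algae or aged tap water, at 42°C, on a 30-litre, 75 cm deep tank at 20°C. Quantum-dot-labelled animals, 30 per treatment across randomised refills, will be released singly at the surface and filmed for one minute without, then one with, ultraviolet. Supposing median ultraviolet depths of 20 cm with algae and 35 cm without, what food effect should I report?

I first wonder whether a layering method that works for plain water also works for algae. It relies on the warm liquid being lighter and its contents staying suspended. Water at 42°C is roughly 0.7% less dense than at 20°C, much more than ordinary freshwater medium and dilute algae would offset. Small cells also settle negligibly in two minutes, so I expect the food to stay near the top.

Could the warmth itself move the animals? It could, but 200 ml makes a layer only about 5 mm thick, and both treatments receive the same volume at the same temperature. To explain 15 cm, the thermal profiles would have to differ substantially, which is unlikely with randomised refills.

I also need to separate position from response. Animals may already sit higher with food before the lamp comes on. That is still a food effect, but any claim about weaker escape would need the change from the first minute.

I would report that, with a surface algal patch, median depth during ultraviolet exposure was 15 cm shallower than in temperature-matched controls (20 versus 35 cm, 30 animals each), giving its confidence interval and the pre-exposure depths alongside.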